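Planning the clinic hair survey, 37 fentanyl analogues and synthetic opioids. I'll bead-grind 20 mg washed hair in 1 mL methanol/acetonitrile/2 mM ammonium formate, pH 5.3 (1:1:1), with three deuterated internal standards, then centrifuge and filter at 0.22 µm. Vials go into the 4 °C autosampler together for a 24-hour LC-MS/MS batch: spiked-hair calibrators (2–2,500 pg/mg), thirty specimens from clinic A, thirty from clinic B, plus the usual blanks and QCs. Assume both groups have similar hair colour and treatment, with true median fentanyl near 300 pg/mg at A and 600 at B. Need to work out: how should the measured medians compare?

If the vials run in the order listed, clinic B's extracts wait longer than clinic A's, so clinic is confounded with injection time. To erase a twofold difference, though, the fentanyl-to-internal-standard ratio would have to halve over the roughly ten hours between the groups' midpoints. Fentanyl is a robust tertiary amide, and a day at 4 °C in mildly acidic, mostly organic solvent should cause negligible loss. The deuterated standards are present from extraction, so they compensate for evaporation and most sensitivity drift, while the QCs would reveal any large remainder. Run order should not change this comparison.

With 20 mg of hair in 1 mL, the two medians correspond to about 6 and 12 ng/mL at full recovery. Both are easily measured and sit well inside the calibration range. Similar hair processed identically should give similar extraction efficiency in the two groups.

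Clinic B's measured median should come out at about twice clinic A's, near 600 versus 300 pg/mg, within ordinary assay and sampling variation.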